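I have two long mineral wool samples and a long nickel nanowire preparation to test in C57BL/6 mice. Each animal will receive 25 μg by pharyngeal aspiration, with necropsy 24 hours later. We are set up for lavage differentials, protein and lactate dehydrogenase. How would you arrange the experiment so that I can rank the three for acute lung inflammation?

Most people would sort the materials by lavage granulocytes. With long fibres, that can put them in the wrong order. Thickened, congested regions may give up few cells, so severe inflammation can yield an unremarkable count. Protein and lactate dehydrogenase come from the same wash and can miss the damage too. You need to see the tissue as well.

1. Before dosing, divide every group into lavage and histology animals, all receiving the same treatment and sampled at 24 hours. Include vehicle, short-fibre and long-fibre controls. If mice are scarce, consider tying off one lung for sections and washing the other with less fluid.
2. Work out how many fibres 25 μg contains by dividing it by mean fibre mass (density × π × diameter² × length / 4). Report this, since equal masses can differ severalfold in number.
3. Wash the lavage animals' lungs three times with 0.8 mL of cold saline and note the return. Multiply total cells by the granulocyte fraction.
4. Fill the unlavaged lungs with 10% formalin and embed the lobes flat. Cut 4 μm sections from each for haematoxylin and eosin, as a single lobe can miss patchy lesions.
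5. Conceal group identities and grade infiltrates, early granulomas and interstitial thickening on a scale fixed beforehand. Include the tissue around vessels and bronchioles.
6. Put both results side by side before ranking. Accept an order they share. Where damage is severe but the count is modest, treat the count as probably too low and report a tie or an unresolved position. Reserve "weakly inflammatory" for materials low on both.

Distrust the lavage order if your long-fibre control shows up only in sections. Look for poor fluid return in conflicting groups, although a normal return cannot exclude trapped cells.

The evidence for this bias is sparse and its mechanism untested, so do not adjust counts numerically. Neither measurement establishes long-term safety.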